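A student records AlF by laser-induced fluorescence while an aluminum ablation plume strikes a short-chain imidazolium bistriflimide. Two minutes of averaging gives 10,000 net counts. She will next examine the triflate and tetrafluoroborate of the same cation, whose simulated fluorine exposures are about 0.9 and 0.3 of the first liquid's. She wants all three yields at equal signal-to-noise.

Plan from a measured signal ratio r for each anion, starting with 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate.

Question 1. How many counts should she expect in two minutes?

She should expect about 700–1,000 from triflate and 9,000–13,000 from tetrafluoroborate. Exposure scaling would predict 9,000 and 3,000, reversing the order. Similarly exposed CF₃ groups need not give similar yields, probably because other reactions divert aluminum or remove AlF.

Question 2. How long should she average?

She should multiply two minutes by 1/r when signal shot noise dominates and by 1/r² when background dominates. Triflate at r = 0.07 needs about half an hour or seven hours, respectively. Tetrafluoroborate needs about as long as the reference.

Question 3. How can she confirm these ratios, given that they come from only one setup?

She should interleave each liquid with bistriflimide at one high fluence, around 40 J/cm² at 532 nm. She then compares signals integrated over ablation–probe delay, cutting off before AlF rebounds from the walls.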